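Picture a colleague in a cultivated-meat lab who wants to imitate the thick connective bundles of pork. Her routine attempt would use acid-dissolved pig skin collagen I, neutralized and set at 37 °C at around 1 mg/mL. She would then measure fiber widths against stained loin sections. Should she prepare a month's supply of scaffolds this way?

Her recipe risks giving only fine mesh. In dilute rat-tail collagen, crowding with 8 kDa polyethylene glycol (PEG) can produce tissue-sized bundles, with larger PEG giving smaller fibers. Pig collagen may differ, so a one-day pilot comes first.

Beside her usual gels, she should cast cell-free triplicates with 8 kDa PEG at 0%, 50% and 100% fractional volume occupancy (roughly 0, 100 and 200 mg/mL final), all set at 37 °C, washed and imaged alike. She should adopt PEG if even bundles approach pork dimensions and stiffness and viability are acceptable. Otherwise, she should change the dose or method.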